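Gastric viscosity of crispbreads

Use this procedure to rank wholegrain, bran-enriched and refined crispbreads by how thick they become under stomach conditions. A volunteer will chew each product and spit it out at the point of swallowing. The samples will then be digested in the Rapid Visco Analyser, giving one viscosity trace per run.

1. Interrupt a pilot of each crispbread and look for a lump on the paddle. The smooth cup lets chewed cereal be dragged around, poorly mixed. Reports of this are only passing ones, and its effect on readings is unknown.
2. If any product drags, attach three 1 × 1 × 50 mm plastic strips vertically and evenly around the wall. These baffles leave about 1 mm to the standard paddle and get crispbread mixing. Confirm that yours mixes.
3. Discard the volunteer's first three boluses. Measure bolus dry matter and add water to about 25% solids, so that products start alike.
4. Dilute 1:1 with pepsin-containing gastric fluid, including adjustment to pH 3, to make 25 ml at about 12.5% solids.
5. Run for 120 minutes at 120 rpm and 37 °C, logging every second. Mixing at other speeds isn't established.
6. Read spikes apart from the baseline. They may be fragments catching, so their duration only hints at disintegration speed.
7. Because baffles change the geometry, treat values as comparative. Use one cup and fixed settings throughout, and rank by final viscosity.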